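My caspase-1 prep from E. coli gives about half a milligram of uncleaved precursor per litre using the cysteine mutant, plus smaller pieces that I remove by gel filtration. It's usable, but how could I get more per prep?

I'd try colder expression in richer medium first. Grow in TB to an OD600 of about 1, cool to 18 °C, and induce overnight with 0.2 mM IPTG. Use Rosetta 2(DE3) or similar if the gene isn't codon optimised. Half a milligram is respectable for this precursor, but extra biomass and better folding could give you severalfold more.

To locate the loss, blot cells boiled directly in sample buffer beside the soluble fraction, pellet and eluate. If most is insoluble, add a cleavable MBP or SUMO fusion, since the CARD tends to aggregate. If your experiments don't need the CARD, deleting it is probably the biggest gain available.

The cysteine mutant cannot process itself, so the smaller pieces probably come from host proteases or incomplete translation products. If they increase after lysis, keep everything cold, add PMSF and an EDTA-free inhibitor cocktail, and finish in one day. If they are already in the boiled cells, try a shorter induction and a codon optimised gene. Tags at both ends let you select for full-length protein.

Check the gel filtration void too. If much of your precursor runs there, try 300 mM NaCl, 5 to 10% glycerol and 1 mM TCEP, and concentrate less before loading. Failing that, pooling four litres into one purification is easier than developing a refolding protocol.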